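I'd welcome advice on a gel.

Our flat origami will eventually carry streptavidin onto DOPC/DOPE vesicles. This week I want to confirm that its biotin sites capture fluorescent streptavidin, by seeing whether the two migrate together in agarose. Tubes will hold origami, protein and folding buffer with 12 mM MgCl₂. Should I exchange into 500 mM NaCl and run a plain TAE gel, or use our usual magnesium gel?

A binding assay with a stabiliser in huge excess does invite suspicion, since weak attractions can then pass for specific attachment. With origami, magnesium can bridge DNA to lipid headgroups and inflate apparent cholesterol anchoring. Labs differ on this, so vesicle assays call for an anchor-free check, with magnesium removed from sample, vesicles, gel and tank.

But that bridge needs a lipid at its far end, and this week's tubes contain none. An exchange would cost time and material to prevent something that cannot happen.

Use your usual gel. Keep 12 mM MgCl₂ in the sample, agarose and running buffer, load the normal biotin-free control alongside, and look for streptavidin fluorescence in the origami band.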